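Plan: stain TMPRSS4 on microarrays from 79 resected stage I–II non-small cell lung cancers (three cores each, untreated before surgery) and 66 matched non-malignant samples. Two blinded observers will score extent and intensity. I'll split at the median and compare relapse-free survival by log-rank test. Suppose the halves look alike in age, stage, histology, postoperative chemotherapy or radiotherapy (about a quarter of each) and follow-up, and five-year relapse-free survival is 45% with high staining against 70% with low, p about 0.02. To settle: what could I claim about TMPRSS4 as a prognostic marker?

The signal begins as TMPRSS4 protein in a tumour that has seen no therapy. It is fixed at resection, so later treatment cannot alter it. Coring leaves most of the tumour behind, and patchy expression could put some patients in the wrong half, but three cores and two blinded observers limit this. Errors unrelated to outcome would generally weaken an association rather than create one. The non-malignant samples show whether expression is raised in tumours and do not enter the survival comparison.

The score is then linked to relapse, which postoperative treatment can influence. To create the gap, treatment would need to be unevenly distributed or act very differently in the two halves. About a quarter of each was treated. Even if treatment shifted five-year outcome by a generous 10 to 15 points in one half and did nothing in the other, it would move the comparison by only roughly 3 to 4 points, against the 25 observed. Age, stage, histology and follow-up are also similar, so none offers a ready explanation.

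Finally, the median split discards the gradation in staining, but a cut chosen in advance avoids inflating significance. The survival figures imply a hazard ratio of roughly 2.2. With perhaps 30 to 35 events, a rough 95% interval is 1.1 to 4.5, so the direction is better established than the size.

The supportable claim is that high TMPRSS4 staining is associated with shorter relapse-free survival in this cohort of resected stage I–II cancers, 45% against 70% at five years, and that postoperative treatment and the other compared factors are unlikely to explain it. TMPRSS4 is therefore a candidate prognostic marker, and the treated patients can stay in the analysis. Establishing independent clinical value would take an adjusted Cox model and validation of the fixed cut-off in another cohort. The result does not show that TMPRSS4 causes relapse or predicts treatment benefit.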